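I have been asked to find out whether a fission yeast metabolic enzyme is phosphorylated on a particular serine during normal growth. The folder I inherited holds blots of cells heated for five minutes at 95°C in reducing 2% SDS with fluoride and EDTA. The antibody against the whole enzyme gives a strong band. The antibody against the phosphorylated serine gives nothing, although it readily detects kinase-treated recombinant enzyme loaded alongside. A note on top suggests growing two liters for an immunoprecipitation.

What do these controls actually tell me? The enzyme was extracted, and the antibody works. Neither tells me that the phospho signal survives the preparation, because the recombinant protein skipped it. Heating cells in SDS can erase such a signal while sparing the total band, even with inhibitors present. Two liters extracted that way might be just as blank, so my first job is to compare extractions.

I will divide one culture in two, spin at 4°C, and freeze both pellets immediately in liquid nitrogen. One gets the old treatment. The other goes into about 300 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF, and protease inhibitors, or 8 M urea if I need denaturation. I will break it with 0.5 mm glass beads in three one-minute bursts, chilling between them and aiming for 5 µg of protein per µl.

After adding SDS loading buffer, I must leave half of this lysate unheated. The rest gets five minutes at 95°C. I will run about 50 µg of all three preparations together, probe with both antibodies, and compare phospho-to-total ratios, which are relative values and do not give occupancy.

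If only the unheated half has a band, I stop heating. If both bead halves have it, something else about the old extraction is suspect. If nothing appears, I will add phosphorylated recombinant enzyme before lysis to check recovery, and only then consider enrichment or other growth conditions.

Any new band must be missing from a viable serine-to-alanine mutant and from excess unphosphorylated enzyme, and should shift with a tag. Phosphatase treatment would add another check.

The evidence for this loss is qualitative and comes from one site, with no proof that heat removes phosphate. The heating split and spike-in are unvalidated diagnostics. Most phosphoserines survive brief boiling, and native lysates can retain phosphatase activity, so I will keep hot SDS if it detects the site at least as well.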